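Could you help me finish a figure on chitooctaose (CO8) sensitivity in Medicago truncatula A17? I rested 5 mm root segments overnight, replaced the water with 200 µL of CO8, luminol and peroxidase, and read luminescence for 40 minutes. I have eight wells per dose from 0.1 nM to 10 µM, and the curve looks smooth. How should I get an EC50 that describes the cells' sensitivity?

You need another plate, because even a smooth curve can hide a falling dose. Chitinases from these roots can break down around half the CO8 in 10 minutes, and changing the water does not stop their secretion.

Give rested segments 1 mM acetazolamide for 30 minutes to inhibit the enzymes. Then switch to your CO8 detection mixture, **again containing 1 mM acetazolamide**, and read at once. That second addition protects the elicitor while the burst develops, so expect a stronger signal. Run every dose with solvent alone as well, matching pH and DMSO, ideally at 0.1%.

Subtract each series' own CO8-free blank and fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), where h is the slope coefficient. Let the maxima differ and show both EC50 values. The inhibited one should be closer to cellular sensitivity, although some digestion continues. How far this EC50 shifts is not established, so let your paired curves tell you.

Since acetazolamide also inhibits carbonic anhydrases, check for unrelated effects using flg22 and tissue-free peroxide luminescence.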